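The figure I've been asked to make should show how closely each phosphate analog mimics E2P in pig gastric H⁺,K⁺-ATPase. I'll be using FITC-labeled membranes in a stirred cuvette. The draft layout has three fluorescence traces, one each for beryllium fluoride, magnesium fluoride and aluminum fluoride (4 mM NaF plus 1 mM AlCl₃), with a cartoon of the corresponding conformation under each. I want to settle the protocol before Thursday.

The standard thing would be to run all three and draw a shape for every plateau, but I could end up drawing a state the pump never adopts. This aluminum mixture sends the fluorescence of FITC-labeled gastric enzyme a long way down, far outside the range of the related ligands, and the odds are against that being a faithful report of conformation. I couldn't reassure myself with an activity measurement either. The labeled pump is inhibited much as usual by each of the analogs, so everything would look in order.

The main change, then, is to replace the aluminum trace with true E2P, which the figure needs as its reference anyway.

I'll split one labeled preparation into equal portions, hold buffer, pH and temperature constant, and wait for a steady baseline each time. The reference cuvette gets 5 mM MgCl₂ and 5 mM phosphate. The beryllium cuvette gets 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂. The magnesium cuvette gets 5 mM MgCl₂ and 10 mM NaF. A fourth gets buffer alone, since dilution and drift matter with changes this small.

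Once each trace levels off, I'll express the change as a percentage of its baseline, subtract the buffer response and average the replicates. I expect E2P and beryllium fluoride to lie together, about 7–8% up, with magnesium fluoride about 8% down. I'll describe each analog by its agreement with the reference in direction and size.

That leaves the aluminum state to be covered another way. The same recipe serves for structural analysis and for radiolabeled antagonist binding. Binding is easier for us, and I'd caption it as a property of the antagonist-bound enzyme.

Thursday's traces will be E2P, beryllium fluoride and magnesium fluoride, and aluminum fluoride will get a separate binding panel.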